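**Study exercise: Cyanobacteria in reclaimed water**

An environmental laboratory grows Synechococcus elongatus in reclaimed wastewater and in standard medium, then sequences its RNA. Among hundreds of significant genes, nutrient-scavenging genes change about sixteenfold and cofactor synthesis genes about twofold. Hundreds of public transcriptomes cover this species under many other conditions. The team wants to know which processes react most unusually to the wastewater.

Some genes routinely vary far more across conditions than others, a property called transcriptional plasticity.

**1. Why might fold-change ranking mislead?** Sixteenfold could be ordinary for scavenging genes, while twofold could be exceptional for cofactor genes.

**2. How is plasticity estimated?** Using the public transcriptomes, fit each gene's log-expression standard deviation against its mean by LOESS. Add the average fit to each residual.

**3. What should enrichment use instead?** For each direction, fit significant genes' log10|log2 fold change| against log10(plasticity) by LOESS. Rank by sign × (10^residual + 10^(mean fit)), which rewards unexpectedly large changes.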